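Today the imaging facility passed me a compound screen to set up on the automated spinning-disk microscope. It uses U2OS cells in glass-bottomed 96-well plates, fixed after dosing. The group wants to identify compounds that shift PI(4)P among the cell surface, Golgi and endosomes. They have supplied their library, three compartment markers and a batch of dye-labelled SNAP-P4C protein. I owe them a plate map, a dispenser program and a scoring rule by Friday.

The biggest decision is whether every plate needs a twin. With an antibody, I would need a digitonin plate for the Golgi and a saponin plate for the surface. This protein can show both, plus endosomes, in one well. Twin plates would double the work and mix plate differences into a ratio I could obtain from individual cells.

I will therefore write one program. The reason the probe outperforms antibodies here is unknown, so I won't simplify the temperatures to suit the robot.

The run starts by dispensing PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde from a 37°C reservoir. Plates stand at room temperature for 20 minutes, get two rinses, and sit for another 20 minutes in 50 mM ammonium chloride in PBS. They then move onto ice for a wash with chilled 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. Next comes that buffer carrying 500 nM probe, 5% BSA and 0.5% saponin, for 45–60 minutes, still on ice. After three cold buffer washes, 2% paraformaldehyde goes on for 10 minutes on ice and 10 minutes on the bench. I finish by quenching, rinsing and adding mounting medium.

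The software will segment compartments from their markers, subtract background, and score each cell as mean Golgi signal over mean surface signal. Endosomal intensity gets its own column. These scores reflect accessible lipid and cannot give absolute amounts.

Simultaneous labelling rests mainly on qualitative HeLa work, so I need a pilot plate. Separate wells get 30 minutes of 100 nM GSK-A1, PI4KIIIβ-IN-10 or PI-273, which should chiefly dim the surface, the Golgi, and endosomes with some Golgi, respectively. I will also photograph faint GFP-P4C expressers before fixation and after staining to see whether the pools survive our plate washer.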